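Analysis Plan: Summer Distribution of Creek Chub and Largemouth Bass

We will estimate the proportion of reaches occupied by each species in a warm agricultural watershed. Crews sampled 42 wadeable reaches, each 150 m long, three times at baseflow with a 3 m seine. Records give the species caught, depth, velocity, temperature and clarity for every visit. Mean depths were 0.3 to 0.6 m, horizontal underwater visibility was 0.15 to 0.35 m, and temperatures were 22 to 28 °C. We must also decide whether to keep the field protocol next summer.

Seining can be a poor choice for chub and bass when visibility is about 1 m or better, because snorkelers can then see fish that a small net misses. Here visibility never exceeded 0.35 m, so an observer could not reliably find or identify them. A capture method is appropriate, and we will analyze the seine records as collected.

1. We will build a three-visit history for each species and reach, coding a catch as 1, no catch as 0 and any incomplete visit as missing. We assume that occupancy stayed constant through the season and that visits were independent.

2. We will check the four habitat measurements for entry errors, then center and scale them.

3. We will fit a single-season occupancy model with a separate occupancy probability for each species. Per-visit detection p will follow logit(p) = species intercept + b1 × clarity + b2 × depth + b3 × depth² + b4 × velocity + b5 × temperature. With only one gear, no method terms are needed.

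4. We will check convergence and compare the observed histories with histories simulated from the fitted model. If the data cannot support every term, we will simplify the model and report the change.

5. We will calculate the chance of missing an occupied reach as (1 − p)³, or multiply the three separate miss probabilities where conditions differed among visits. For illustration, p = 0.4 leaves about a 22% chance of three empty samples.

6. We will report occupancy and detection with 95% intervals. The map will distinguish confirmed presences from reaches without a catch, which will show their estimated probability of being occupied.

7. We will keep the seine protocol next summer. If either species remains likely to be missed, allowing for the uncertainty in p, we will schedule more visits.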